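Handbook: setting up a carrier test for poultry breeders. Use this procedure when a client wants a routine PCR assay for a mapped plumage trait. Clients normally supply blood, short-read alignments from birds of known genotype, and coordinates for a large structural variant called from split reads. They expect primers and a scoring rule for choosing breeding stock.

Primers designed straight from those coordinates may target a junction no bird possesses, so carriers would score as clear. Reads from DNA unrepresented in the reference can accumulate on a short repeat elsewhere, imitating a trait-linked breakpoint.

1. Record every clipping site in the interval and check for shared repeats, since the caller may have linked unrelated positions.
2. Amplify across each site from clean flanks, with long extension times, and obtain long reads. This reveals which sites really differ. Use contrasting homozygotes, because a short allele can hide a long one.
3. Insert the corrected consensus into the reference and remap. Proceed only when all original clusters have gone, as survivors suggest an incorrect assembly or another variant.
4. Score birds by depth and junction reads, watching for intermediate-length alleles that could confuse the assay.
5. Fit that genotype as a covariate. It should absorb the association, although this does not prove causation.
6. Design one product specific to each verified allele, so that heterozygotes give both. Validate on known birds.

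Skip step 2 if uniquely anchored long reads already span the variant.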